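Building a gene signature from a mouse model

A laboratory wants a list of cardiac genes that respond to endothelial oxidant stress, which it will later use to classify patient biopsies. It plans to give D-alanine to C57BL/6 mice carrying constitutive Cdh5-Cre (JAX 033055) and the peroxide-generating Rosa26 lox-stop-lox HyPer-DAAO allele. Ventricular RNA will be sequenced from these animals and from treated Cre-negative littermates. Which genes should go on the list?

Gene selection depends first on knowing which cells started the response. Besides endothelium, this cross expresses the enzyme in almost all neurons of the nodose and lumbar dorsal root ganglia (DRG). Nodose neurons innervate the heart, so ventricular RNA can reflect sensory nerve injury even though myocytes lack detectable transgene. Simply taking the most changed genes could build a neuronal effect into a supposedly vascular test.

Begin by breeding the identical allele to Tie2-Cre (JAX 008863). This provides arterial expression without detectable DRG neuron expression. The choice has a large consequence for the heart, since enzyme activation causes hypertrophy with Cdh5-Cre and does not with Tie2-Cre.

Next, inspect the ganglia before paying for sequencing. It is not settled that Tie2-Cre leaves nodose neurons alone. Section nodose ganglia and DRG from untreated adults, and label the transgene together with NeuN and CD31. Use vessels to show that the stain works, and Cre-negative siblings with the allele to reveal leak or background, which must be dealt with before scoring. If Tie2-Cre neurons are positive, change drivers. An inducible Cdh5 line switched on in adults is a candidate, but must itself be validated.

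Then demonstrate enzyme activity in vessels from both crosses, for example through the HyPer response to D-alanine. Give all groups the same treatment, harvest the same ventricular region, and spread genotypes across sequencing batches.

Finally, estimate each gene's change against littermates within each cross, and compare those changes between drivers. Responses peculiar to Cdh5-Cre raise a neuronal explanation, though endothelium may have some role in them. Shared responses support an endothelial trigger once Tie2-Cre is shown to spare the relevant neurons. The signature's description should mention that either driver can also act in blood cells.

Build the list from the shared responses, and leave out genes that change only with Cdh5-Cre.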